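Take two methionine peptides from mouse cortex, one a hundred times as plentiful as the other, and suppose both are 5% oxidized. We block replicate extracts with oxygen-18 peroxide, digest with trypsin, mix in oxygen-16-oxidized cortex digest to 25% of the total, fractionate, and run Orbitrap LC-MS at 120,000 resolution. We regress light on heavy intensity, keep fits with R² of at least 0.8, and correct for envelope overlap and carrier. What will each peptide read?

Both will read about 5%, with more scatter for the scarcer peptide. Blocking leaves each 5% light and 95% heavy, and adding carrier brings the light share to 0.25 + 0.75 × 0.05, or about 29%. After overlap correction, we therefore expect a light-to-heavy slope near 0.40 for each, since abundance scales both intensities together.

Could a faint signal skew that ratio? We would need one partner to be under-recorded relative to the other, which happens mainly when it sinks towards the noise floor. Without carrier, the light peak would be nineteen times weaker than the heavy one and vulnerable to this. With carrier, they differ only about 2.5-fold, elute together and are measured in the same scans. A hundredfold abundance range is well within the Orbitrap's reach, especially after fractionation, and a peptide barely above noise would tend to fail our R² filter and give no reading. For two peptides that pass, we subtract the carrier and recover (0.2875 − 0.25)/0.75, or about 5% each.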